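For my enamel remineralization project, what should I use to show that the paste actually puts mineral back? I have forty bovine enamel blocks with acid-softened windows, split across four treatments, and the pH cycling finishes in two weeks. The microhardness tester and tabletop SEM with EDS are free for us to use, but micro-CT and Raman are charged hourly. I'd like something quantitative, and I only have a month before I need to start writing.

Use surface microhardness recovery as your main result. It's free, quantitative and widely accepted, though it measures mineral gain indirectly.

Make five Knoop indents per block at 50 g for 10 to 15 seconds, at least 100 µm apart. Percent recovery is 100 × (treated − softened)/(sound − softened). If you missed the baselines, use protected enamel for the sound value and any covered lesion for the softened one. Otherwise, compare final hardness with your negative control. Average each block and compare groups by ANOVA with Tukey's test, with ten blocks per group.

For direct evidence of mineral gain, pay for micro-CT on three or four randomly chosen blocks per group, calibrated with hydroxyapatite phantoms. Try one first, because softening only a few microns deep may be unresolvable. For such shallow lesions, Raman is the better purchase, comparing the phosphate band near 960 cm⁻¹ with sound enamel. For deep lesions, cross-sectional hardness is a free fallback, done last because it's destructive.

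Use SEM for illustration only, as EDS Ca/P barely changes with remineralization. Rinse off paste residue thoroughly and store the blocks humid. Book the paid session and practice on spare enamel now, so you can finish hardness in week three and leave week four for scans and analysis.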